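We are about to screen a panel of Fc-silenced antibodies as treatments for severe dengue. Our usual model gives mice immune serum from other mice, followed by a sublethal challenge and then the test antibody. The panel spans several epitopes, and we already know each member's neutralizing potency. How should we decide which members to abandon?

Build the decision around human convalescent serum. Candidates seem to act partly by displacing enhancing antibodies, so your mouse serum may defeat some that would succeed against a patient's repertoire. Use two or more donors with primary infections of another serotype. First measure how far each candidate suppresses each serum's peak enhancement in K562 cells, which predicts protection across epitopes better than potency does. Then pilot those sera in mice and abandon candidates that fail there. Support for this remains modest, so compare suppression with survival for every donor.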